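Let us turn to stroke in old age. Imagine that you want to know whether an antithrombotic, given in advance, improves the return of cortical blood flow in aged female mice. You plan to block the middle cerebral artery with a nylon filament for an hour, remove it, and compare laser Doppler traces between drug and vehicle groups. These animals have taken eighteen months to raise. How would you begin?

Begin with a few vehicle-treated mice, and find out how much flow comes back by itself. Use your normal surgery, make sure the signal drops under 20% of baseline, withdraw after the hour, and watch for one hour more.

Here is why. In young C57BL/6 males under isoflurane, bare nylon lets flow rebound to something like 85% of baseline. Your drug could work perfectly well and have almost nothing to show for it. Put collagen on the filament, and those males recover only about a third of their original flow. Blocking the neutrophil protease cathepsin G in advance improves on that, so the loss is at least partly preventable. Those facts come from young males, which is why your old females need their own check.

Suppose their flow stays consistently low. Ask whether the common carotid is still tied, whether you perforated a vessel, and whether the probe moved. If you can exclude all three, keep your filament. You have found a deficit to test the drug against, without yet learning its cause or whether it responds.

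Now suppose their flow comes nearly all the way back. Blunt a 6-0 nylon filament with heat, dip it again and again in a 1 mg/ml suspension of Chronolog collagen, and dry it in air. You want about 5 µg on it by weight. Pilot these against bare filaments, and prepare for sicker animals, because in young males the infarct roughly doubles.

Why does collagen hold flow down? The leading idea is that it activates platelets and leaves clots behind, although a coarser tip might instead cause injury and swelling. To claim an antithrombotic action, therefore, you must find thrombi in control brains and show that treatment reduces them.

If the coated pilot gives you a repeatable deficit with acceptable survival, use coated filaments for the main experiment.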